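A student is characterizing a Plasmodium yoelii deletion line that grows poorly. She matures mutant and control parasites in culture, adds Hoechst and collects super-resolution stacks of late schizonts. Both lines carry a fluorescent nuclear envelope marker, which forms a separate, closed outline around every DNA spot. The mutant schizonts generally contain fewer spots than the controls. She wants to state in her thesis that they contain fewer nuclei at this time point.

**Question 1. Under what conditions would DNA spots outnumber nuclei in a schizont?**

This happens when chromosome sets have moved apart but still share an envelope. It is a particular concern in parasites that stop before segmentation, because the final nuclear division accompanies that step. One would then score Giemsa nuclei and Hoechst foci separately, and image the envelope to settle any disagreement.

**Question 2. Does that concern affect her interpretation?**

It does not, because every spot in her images has its own closed envelope. She has already seen directly that each one is a nucleus. A Giemsa count would be a less direct test of the same point.

**Question 3. How should she complete the analysis?**

She should count the spots as nuclei in the ordinary way. About 100 schizonts per line in each of three independent experiments is a reasonable start, with cultures matched for age and scored blind. If the reduction holds across experiments, she can write that the mutant has fewer nuclei per schizont at that time.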